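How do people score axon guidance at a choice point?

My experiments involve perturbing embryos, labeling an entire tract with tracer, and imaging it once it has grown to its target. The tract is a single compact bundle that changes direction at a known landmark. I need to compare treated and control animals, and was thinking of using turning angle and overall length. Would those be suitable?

Best answer: A bulk-labeled tract keeps its course and length as long as some axons finish the journey, whereas its thickness reflects roughly how many do. Guidance failure often stops only part of the population at the choice point, which leaves both of your proposed scores looking healthy.

Use this instead as your main test for stalling: the widest width after the choice point divided by the width at it.

Perturb before axons get there, and label when most control axons have finished growing to the target. Set landmarks, edge criteria and the search range from controls, then measure blind, square to the bundle. Include every well-filled specimen, even with its target innervated. Assign zero when nothing passes, and report tracts that never reach the landmark separately.

A value below sibling controls suggests a stall if the distal bundle is thinner and endings gather at the landmark. Keep angle to catch wrong turns. The evidence is limited to one choice point, with no direct comparison against angle, so score both on your own images.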